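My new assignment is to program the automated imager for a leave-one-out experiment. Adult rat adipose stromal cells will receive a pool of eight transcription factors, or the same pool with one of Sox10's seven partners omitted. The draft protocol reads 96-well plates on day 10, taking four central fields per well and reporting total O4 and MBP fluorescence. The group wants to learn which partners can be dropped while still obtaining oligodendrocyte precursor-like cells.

Sox10 stays in every pool, and it can induce O4 and proliferation unaided. A well missing an essential partner could therefore glow brightly, and I would call that partner dispensable. MBP will not rescue the analysis, because the starting cells already express some, along with MOG, CNPase and O1.

I will change the stain to myelin-associated glycoprotein (MAG), which these cells initially lack and acquire unusually early in conversion. I will also move the reads to about four and six weeks, with the transgenes kept on. Converted cells first appear at three to four weeks, so on day 10 even the full pool could look like a failure.

The imager should scan whole wells, since early colonies are sparse. It will count a cell only if MAG exceeds a threshold set on vector-only wells and the cell has a small soma with branched processes. I will compare 100 × converted cells / intact nuclei for each omission with the full pool and with added Sox10-only wells. Nobody has quantified the O4 overcount, so I will stain sibling wells to see it myself.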